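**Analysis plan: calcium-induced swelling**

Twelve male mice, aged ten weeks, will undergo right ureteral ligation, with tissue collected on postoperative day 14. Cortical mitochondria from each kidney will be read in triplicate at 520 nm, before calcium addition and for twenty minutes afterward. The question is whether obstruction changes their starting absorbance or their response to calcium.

We will add twelve concurrent sham-operated mice, because left-kidney mitochondria may also be substantially altered, and matching traces could mean that both sides are affected. Preparations will be run together at equal protein concentration.

For absolute initial absorbance and (initial − final)/initial, we will report confidence intervals for right minus sham, left minus sham and paired right minus left. The first estimates the obstruction effect. Since prior evidence is narrow, the second will test the left kidney, which counts as normal only if its interval excludes a prespecified meaningful difference.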